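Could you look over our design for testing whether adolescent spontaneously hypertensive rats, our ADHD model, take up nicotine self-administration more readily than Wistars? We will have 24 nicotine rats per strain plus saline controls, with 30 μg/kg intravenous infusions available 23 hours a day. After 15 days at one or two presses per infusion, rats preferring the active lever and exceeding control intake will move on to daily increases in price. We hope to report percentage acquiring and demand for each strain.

What catches my eye is that lever preference will decide who continues while an infusion still costs only two presses. At that price, some adolescent rats take a good deal of nicotine without reliably choosing the active lever, and then discriminate during demand testing. Hypertensive rats meet early criteria less often than Wistars, but with late discriminators counted the gap shrinks until it is unclear. Your gate would shape the headline result and leave only early discriminators in the demand curves.

Why do they discriminate late? Possibly pressing both levers earns enough nicotine while it is cheap. It may instead be that additional sessions give more practice and more opportunities to pass. You need not settle this, because under either explanation the day-15 gate removes rats that would qualify later.

Here is what I would do.

1. Commit now to a definition of substantial intake and a scoring window for escalation. There is no standard for either. Take the saline limit in step 2 as your initial cutoff and tailor it to your preparation.
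2. On days 13 to 15, require an average active-to-inactive ratio of at least 2:1 and mean infusions above the upper 95% confidence limit of the saline mean for the same days.
3. Move the passers forward, together with every substantial taker whose only shortfall is the ratio.
4. Count those additional rats as late acquirers if they reach 2:1 in your window, and fit their demand data too.
5. Calculate the strain difference in percentage acquiring with late acquirers scored as failures, and again with them scored as successes. If it stays put, the rule has no effect on that comparison.

Do not read the second figure as proof that the strains are alike. Retesting failures can only add passes, and with all animals included, hypertensive rats still press the active lever less and take less nicotine at low requirements. Build the paper around both counts, shown with intake for all 48 rats.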